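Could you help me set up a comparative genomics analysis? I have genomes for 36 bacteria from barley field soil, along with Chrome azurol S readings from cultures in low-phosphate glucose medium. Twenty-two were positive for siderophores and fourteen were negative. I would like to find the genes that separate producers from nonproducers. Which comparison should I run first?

A comparison run today could put capable producers in your negative group and send you after irrelevant genes. Some bacteria look negative on glucose yet produce abundantly on succinate, and others do the reverse. Secure the labels first.

Wash precultures three times in saline and inoculate M9-type medium without added iron. Give every strain parallel cultures on 20 mM glucose and on succinate, plus 5 mM benzoate if you can. Scarce phosphate can also depress production, so compare about 70 mM with 7 mM on a few strains, tracking biomass and pH, and keep the higher level if it helps.

Assay on days 3, 5, and 9. For full-phosphate cultures, dilute supernatant and blank at least fivefold in water, with desferrioxamine B standards in matching diluted medium. Convert (blank − sample)/blank at 630 nm to concentration and correct for dilution. Recheck undetectable samples using low-phosphate cultures.

Label each strain from its best result. If a remaining negative grows poorly or forms a halo on Chrome azurol S agar, try another medium. Then compare the genomes.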